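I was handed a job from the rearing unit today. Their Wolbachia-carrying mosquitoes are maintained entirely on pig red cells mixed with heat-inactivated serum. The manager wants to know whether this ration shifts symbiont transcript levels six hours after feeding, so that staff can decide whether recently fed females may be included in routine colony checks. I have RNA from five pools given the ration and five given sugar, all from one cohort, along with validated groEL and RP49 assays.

My first thought is to check whether the meal matches the question. Heated serum causes trouble when it stands in for natural blood, because heating disables some components and can change both mosquito gene expression and the Wolbachia response. If I were asked what happens after a bite, I would need a matched meal with unheated serum.

Here, though, the manager is asking about the ration itself. These females never receive any other blood meal, and the samples were fed exactly what the colony eats. An unheated group would have no bearing on which females staff should collect, so the two groups I have are the right ones.

I will calculate ΔCt as groEL Ct minus RP49 Ct for every pool, check that RP49 is steady between groups, and plot 2^−ΔCt. I will then estimate the difference in mean ΔCt and convert it and its confidence limits to fold changes. The interval will show whether any shift could be large enough to disturb the routine checks. My report will name the ration and the six-hour sampling time.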